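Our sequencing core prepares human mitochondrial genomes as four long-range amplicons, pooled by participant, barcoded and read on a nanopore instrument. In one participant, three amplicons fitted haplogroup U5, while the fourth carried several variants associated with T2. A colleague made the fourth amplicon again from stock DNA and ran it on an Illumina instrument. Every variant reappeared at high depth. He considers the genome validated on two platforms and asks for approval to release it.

I would withhold approval, because the second platform examined just one amplicon. Barcodes were added after pooling, so a product taken from the wrong well would receive this participant's barcode and give excellent reads. Depth cannot establish whose DNA was amplified.

Ordinarily the minority amplicon is the misplaced one. Here it has been recovered from stock, while the three U5 amplicons have never been traced back. The participant may be T2, with most of the assembly belonging to a neighbor on the plate.

Set up new reactions from the stock for the complete fourth amplicon and at least one of the others, preferably all three. Leave the old pool aside, since it would repeat any handling error. Call a haplogroup for each amplicon separately, using positions where U5 and T2 differ.

Should the former U5 regions now read as T2, rebuild the whole genome from new products, then search the run for the U5 donor and a reciprocal exchange. Should the split survive, examine contamination and nuclear copies of mtDNA. Before release, confirm that raw reads agree wherever amplicons overlap.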